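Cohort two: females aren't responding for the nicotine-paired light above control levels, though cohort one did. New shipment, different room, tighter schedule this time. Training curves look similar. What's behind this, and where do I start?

My best bet is that the new room or schedule changed the test conditions. Similar training curves suggest the rats learned, but responding for a cue alone is much more fragile. Start by comparing raw active and inactive responses across cohorts, to see whether paired rats fell or controls rose.

If paired rats fell, look at the schedule first. Compare time of testing within the light cycle, time since feeding or watering, and the gap between training and test. If you inject nicotine before sessions, check the actual injection-to-session interval, which easily slips when squads run back to back. Restore cohort one's timings and make fresh nicotine, checking pH and that the dose is calculated as free base, since weighing the tartrate without correction gives about a third of the dose.

If controls rose, suspect the room. Rats work for a light in its own right, especially on nicotine, and darker surroundings can strengthen that. Match house light settings and measure cue and background brightness inside the closed chambers. If inactive responding rose too, exploration or arousal is likelier, so check whether handling or habituation was cut short.

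The shipment comes last, unless supplier, colony or age changed. I wouldn't chase oestrous stage, which is unlikely to erase a whole group's effect.

Keep these animals for now. Give them four or five reminder sessions on the original schedule, then test twice, in the original room if possible after a few days to settle. Mix paired and control rats within each squad. Recovery would point to conditions rather than the animals.

If it stays flat, compare the two effect sizes and their confidence intervals, because a small first cohort may have overestimated the effect. Size the next cohort on the pooled estimate, allow one to two weeks of acclimation and handling, and split it between rooms on the original schedule.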